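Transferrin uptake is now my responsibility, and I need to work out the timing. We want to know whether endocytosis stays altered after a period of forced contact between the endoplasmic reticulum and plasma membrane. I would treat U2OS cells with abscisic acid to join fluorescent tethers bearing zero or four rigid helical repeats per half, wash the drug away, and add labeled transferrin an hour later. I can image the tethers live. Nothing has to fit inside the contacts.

Normally I'd use one washout time and call every dish released, but that would measure uptake with contacts still present. In U2OS cells, even the spacerless tether has a half-time of about an hour, and longer rigid spacers release more slowly and less completely over a recording.

I'll favor zero repeats. Before giving both constructs one schedule, I'll record starting membrane fluorescence and follow an identical washout for at least five half-times of the slower one. I'll fit contact area as an exponential decay to a free plateau, then compare half-times and the share of induced area remaining, first overall and then in equally bright cells.

My supervisor asks, "Why would the longer one hang on, and does your plan hinge on that?"

It might engage more tethers, or it might simply be more abundant at the membranes. I needn't know beforehand. If matching brightness erases the difference, I'll control expression, and if the difference survives, I'll time each construct separately. Either way, transferrin goes on once contact area reaches baseline.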